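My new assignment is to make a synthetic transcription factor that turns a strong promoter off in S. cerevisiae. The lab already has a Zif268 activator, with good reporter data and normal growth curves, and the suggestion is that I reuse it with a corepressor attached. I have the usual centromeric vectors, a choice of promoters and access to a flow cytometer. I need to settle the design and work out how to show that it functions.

The choice that matters most is the DNA-binding domain, and I am going to use TetR. Those growth curves cannot vouch for a repressor. Zif268 joined to Tup1 or the Sin3 C-terminus can give nothing pickable after a week, when I would normally wait two or three days. That holds even on a centromeric plasmid with a promoter about tenfold weaker than TEF1. Recruiting Tup1 through Mig1 is a poor escape, since the cells grow but split into repressed and unrepressed groups.

I can see a likely reason. Chance matches number about 2G/4^L for genome size G and site length L, so a nine-base site appears around 90 times, with fewer if it is GC-rich and many more if mismatches bind. One silenced essential gene could be enough. TetR has a 19-base operator and carries the same domains with normal growth.

First, I will join TetR, a linker with an SV40 nuclear localisation signal, and Tup1, in that order. Cyc8 or Mig1 residues 123–504 would also serve, while Sin3 is much weaker.

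Second, I will drive the fusion from the HAC1 promoter.

Third, I will place four tet operators in the target promoter, with no need for a library. Because that may change its strength, my baseline will be the modified promoter without repressor.

Fourth, if the lab insists on a zinc finger, I will make both versions and see colonies before scheduling anything. Weaker or inducible expression remains unproven.

Fifth, I will test in the final strain, since tolerance of a fusion can depend on background.

Sixth, I will examine individual cells. About nine in ten should be dark, with the rest perhaps having lost the plasmid, and 50 µM tetracycline should restore expression in all of them.

The growth evidence is slim and the stray binding is inferred, so I will not assume that longer finger arrays or other hosts share the problem.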